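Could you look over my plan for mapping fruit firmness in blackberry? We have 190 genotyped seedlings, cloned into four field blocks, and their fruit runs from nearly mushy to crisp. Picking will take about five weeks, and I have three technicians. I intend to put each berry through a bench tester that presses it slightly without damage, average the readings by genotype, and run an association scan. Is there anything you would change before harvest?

Yes. Have your technicians score skin and flesh separately by hand, and make those your primary traits until the tester proves itself. In strawberry, trained hands can recover much more genetic signal than non-destructive compression. A possible reason is that pressing a whole fruit blends skin, flesh, size and turgor, obscuring loci that affect the tissues differently. That explanation is untested and the strawberry evidence is narrow, so this plan includes a check in blackberry.

1. Train all three technicians together. Use a thumb rub for skin, from 1 (very fragile) to 9 (very strong), and a gentle squeeze for flesh, from 1 (very soft) to 9 (very firm).

2. Start with three ripe berries per plot, assessed on the day of picking. Run the tester first, because handling softens fruit. Record both scores, the assessor and the date for each berry.

3. Fit each trait as value = genotype + picking date + assessor + error, with genotype fixed and date and assessor random. Test the random terms and block by likelihood ratio, since date may absorb block differences. Carry forward adjusted genotype means, weighted by replication.

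4. Refit with genotype random to estimate genotypic variance Vg and residual variance Ve. For skin, flesh and compression, calculate H² = Vg/(Vg + Ve/r). With plot values from your four blocks, r is 4.

5. Train a genomic model on a random 80% of genotypes and correlate its predictions with the means of the other 20%. Repeat about 100 times per trait.

6. Scan skin and flesh separately. If many loci contribute, favor genomic prediction over selection on single markers.

Give up the hand scores only if the tester matches them in both heritability and prediction. Readings can correlate with the scores and still reveal no loci.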